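An immunologist would naturally assume that two T cell receptors giving equal activation overnight are equally sensitive. But the marker used, CD69, climbs to a ceiling, which lets a weak receptor draw level. At four hours, with the stronger response still rising, the two can be far apart.

I found a companion case in mouse genetics. Switch off a gene that sperm precursors require, and the affected cells soon die, leaving mostly those in which the switch failed. Late tissue makes the deletion look ineffective. The mechanisms are unrelated, but in each a real difference is erased as the experiment runs on.

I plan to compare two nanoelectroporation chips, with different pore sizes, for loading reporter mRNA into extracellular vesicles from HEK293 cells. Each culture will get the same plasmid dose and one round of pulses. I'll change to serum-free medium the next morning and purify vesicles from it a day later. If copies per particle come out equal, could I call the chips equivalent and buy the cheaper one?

This is another comparison made long after the event that starts it, with ample time for an early lead to vanish. The chips correspond to the two receptors. The vesicles left after my medium change resemble the surviving testis cells, a remnant that may lack the very population I care about. A tie could mean only that both cultures have finished loading, and I might pass over the better chip. Here they would converge by declining, so I need to bracket a peak, and one early reading won't do.

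In adipose-derived stem cells, vesicle mRNA tops out alongside cellular mRNA at roughly 8 hours, before particle release does at 12, and then sinks although expression persists. I can only suspect that of HEK293 cells. For each chip, I'll use serum-free medium from poration, collect it every 4 hours to 32 hours, and measure particles and transcript copies after DNase treatment. I'll end each window where particles keep coming without much cargo, then compare total copies and pooled loading.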